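A measurement that responds to two processes will exaggerate whichever one gets sole credit. When stool bacteria ferment digested food, for example, the final acid level includes acid that arrived with the food, having somehow survived dialysis. A water control contains none of that carryover, so even after subtraction the bacteria seem more productive than they are.

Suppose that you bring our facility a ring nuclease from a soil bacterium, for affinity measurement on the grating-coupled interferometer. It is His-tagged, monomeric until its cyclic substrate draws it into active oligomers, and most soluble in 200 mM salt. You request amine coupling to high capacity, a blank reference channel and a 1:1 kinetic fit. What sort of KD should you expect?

Our instrument follows total bound mass, whatever makes it fall. Release of intact substrate is what you want, as the microbiologist wants newly made acid. Release of cleavage products would add to it, and our blank channel, like the water control, lacks the source of the excess.

We would therefore suspect a KD that is too high. In SPR, a densely coupled thermophilic ring nuclease can appear to bind about fiftyfold too weakly, probably because adjacent molecules assemble and turn over the ligand, while stacking itself adds no evident affinity. That evidence covers one protein, so please don't divide your result by fifty.

To settle it for yours, book about six surfaces spanning a thirtyfold range of coupling concentrations, and bring a non-cleavable analogue whose stability with your enzyme you have confirmed by HPLC. We will run both ligands throughout. A native KD that decreases on sparser surfaces, beside a constant analogue KD, points to turnover. If both shift, we will investigate avidity or mass transport. Otherwise, quote the native value from the low-density plateau, with the analogue's alongside as a check.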